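A sharp stack of sequencing reads, all stopping at one base, seems to mark the end of a phage genome, especially when coverage steps down nearby. Both landmarks can nevertheless lie short of the true end. Why terminal DNA goes missing is unknown, but both derive from one library. Indicators with a common source can carry a common error, which repetition preserves.

Consider a case from exercise physiology.

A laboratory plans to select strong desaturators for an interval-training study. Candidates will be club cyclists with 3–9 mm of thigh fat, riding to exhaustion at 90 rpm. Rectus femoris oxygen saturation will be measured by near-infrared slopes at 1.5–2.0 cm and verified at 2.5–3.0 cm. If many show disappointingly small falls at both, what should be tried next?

Another ride would resemble another identically prepared library. Both pairs sample the same fat, whose saturation changes less than muscle's, so both falls probably come up short. Suitable candidates could be rejected.

Matching falls do not rule out dilution, even in lean cyclists, because slopes remove thin surface absorbers while retaining millimetres of fat. A genome end can be sequenced directly, but here the next step is indirect. Measure adipose thickness at the probe site, regress each pair's fall on it, and see whether the long pair finds more total hemoglobin, a sign of layering. If thicker fat predicts smaller falls, account for thickness before excluding anyone.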